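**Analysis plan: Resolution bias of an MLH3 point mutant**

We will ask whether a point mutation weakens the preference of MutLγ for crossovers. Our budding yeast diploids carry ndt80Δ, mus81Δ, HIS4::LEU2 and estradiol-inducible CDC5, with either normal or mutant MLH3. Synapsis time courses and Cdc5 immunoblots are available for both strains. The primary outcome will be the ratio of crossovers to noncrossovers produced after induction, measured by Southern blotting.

The customary analysis would subtract uninduced cultures. However, breakage continues during arrest, and activated nucleases probably divert young intermediates from becoming noncrossovers, so subtraction could make an unbiased mutant appear normal.

We will therefore add Rec104 anchor-away to both strains and apply rapamycin at about seven hours, after junctions have formed normally. Cdc5 induction will wait until junctions and products plateau, an interval we will establish with rapamycin alone. Each induced culture will supply its own baseline: (final − induction-time crossovers) / (final − induction-time noncrossovers). We will interpret only large differences.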